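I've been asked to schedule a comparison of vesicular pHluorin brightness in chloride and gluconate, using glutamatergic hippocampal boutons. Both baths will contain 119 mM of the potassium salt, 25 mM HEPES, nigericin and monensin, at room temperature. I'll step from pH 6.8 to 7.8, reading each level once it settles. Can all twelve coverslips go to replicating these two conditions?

One concentrated ingredient stays fixed throughout, and anything so plentiful can shape a result it's only meant to support. In recycling vesicles, this very pairing of gluconate and 25 mM HEPES leaves a fluorescence plateau that disappears with less HEPES or with methanesulfonate. Probably the pump stalls in low chloride, and trapped buffer decides how far its few protons lower the pH.

That requires a limited proton supply, though. My baths contain ionophores, which keep exchanging protons with the bath until equilibrium. Extra buffer could delay that point but can't move it, and I'm reading settled levels.

So I'll keep 25 mM HEPES and book six coverslips per anion, alternating them through the day.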